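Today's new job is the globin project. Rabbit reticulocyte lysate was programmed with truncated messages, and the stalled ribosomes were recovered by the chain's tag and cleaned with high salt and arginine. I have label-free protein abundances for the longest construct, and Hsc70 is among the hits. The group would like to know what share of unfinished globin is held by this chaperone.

I could call this Hsc70 the survivor of a larger pool on globin, but that assumes washing only removes binding sites. With human ribosomes, it can also remove the 40S and leave interface proteins that Hsp70 apparently treats as substrates. The evidence is narrow, so I need to check rabbit particles myself.

I'll divide each iBAQ abundance by the large-subunit mean. Globin should be near one. Scarce 40S proteins, together with recovered eIF6, which binds free 60S, would indicate an open interface.

Next I need shorter constructs, prepared identically. Binding to globin should generally change with length, whereas background should stay level, like eIF6.

Location counts most. I'll exchange into HEPES with 100 mM KCl, magnesium and no arginine, add 1 mM DSBU for an hour at 25 °C, and search for crosslinks among all components. Globin must link to something, such as uL29, before missing Hsc70 links mean much.

Level occupancy with only ribosomal contacts means probable background and leaves engagement during translation unanswered. Changing occupancy with globin contacts supports real binding.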